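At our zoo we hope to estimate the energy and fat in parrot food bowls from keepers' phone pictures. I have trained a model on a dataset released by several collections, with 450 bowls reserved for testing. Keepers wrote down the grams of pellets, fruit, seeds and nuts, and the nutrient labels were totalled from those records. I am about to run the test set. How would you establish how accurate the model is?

Check that the labels describe possible bowls before you run anything, and plan to show results with and without corrections. Walnuts entered as 850 g instead of 8.50 g would add over 500 g of imaginary fat. Your model would still see a few nuts, and that lone discrepancy could determine your agreement limits.

Start with each target's quartiles, standard deviation and extremes in all splits. Next, and most importantly, compare individual foods with normal rations and reconcile their sum with the bowl's stated mass. An innocent total does not clear its ingredients.

Consult the pictures wherever something looks wrong. Alter a weight only if independent evidence settles it, and recalculate mass and every nutrient afterwards. Large communal aviary bowls belong in the data, as do bowls the model merely finds hard. Set irreparable records aside from the corrected version, documenting each decision.

For both label versions, subtract references from the same predictions to get d. Report MAE = mean(|d|), percentage error = 100 × MAE / that version's mean reference, and limits of mean(d) ± 1.96 × SD(d), along with how many bowls you edited or excluded.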